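For about ten minutes after enzyme and peroxide are added, tissue matrix can grow dimmer, possibly from oxidation. Anyone following its crosslinking with silk by rising fluorescence will underestimate the reaction, unless matrix-only wells reveal the dip.

Spore researchers have the opposite trouble. Unidentified substances absorb ultraviolet light alongside dipicolinic acid, making deficient mutants look normal however well replicates agree. Both assays count bystander material as signal, and need controls matched to each preparation.

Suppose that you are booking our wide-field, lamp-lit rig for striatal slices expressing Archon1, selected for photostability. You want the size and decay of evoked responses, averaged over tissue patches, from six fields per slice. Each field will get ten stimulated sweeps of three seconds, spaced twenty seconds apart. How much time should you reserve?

Your patches also include bystanders. The slice's own fluorescence probably fades, much as the matrix dims, making responses seem to decay early and undershoot. As with the spores, more repeats would only make the error more precise.

Please book about twice the time that your stimulated sweeps need. Archon1's performance in laser-lit single cells doesn't predict its drift on this rig, where limited evidence suggests 4 to 5% per sweep, more than with ArcLightD or chi-VSFP. Interleave ten identically lit, unstimulated sweeps for subtraction, and add a few more to check that the correction leaves them flat. That makes roughly eight minutes per field, or fifty per slice, before setup. Reserve an additional slot for unlabelled slices to estimate background.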